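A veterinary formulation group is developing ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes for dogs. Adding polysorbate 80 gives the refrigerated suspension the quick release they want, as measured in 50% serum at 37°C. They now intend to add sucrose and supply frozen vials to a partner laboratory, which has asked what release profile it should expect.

Quoting the refrigerated profile would overstate the release rate and assume a usable suspension. With polysorbate 80, freezing can agglomerate the lipid despite sucrose. Polysorbate 20 and Brij 30 tolerate freezing, but neither preserves rapid release. Freezing crystallizes the trapped ciprofloxacin, lowering the dissolved concentration that drives it outward. Surfactant then mainly supplies an initial burst, and the remainder escapes at roughly half the unfrozen rate.

Reformulate at 12.5 mg/mL drug and 90 mg/mL sucrose, with 0.05%, 0.1% and 0.2% polysorbate 20. Equilibrate for thirty minutes and freeze 1 mL portions in liquid nitrogen. Include unfrozen and surfactant-free frozen controls. Thaw at room temperature, vortex, and reject anything that forms deposits or grows cloudier within thirty minutes.

Promptly measure the percentage of free drug at zero and thirty minutes in serum, R0 and R30. Report R0 as the burst and 100 × (R30 − R0)/(100 − R0) as release from the remainder. The expected slowing rests on limited in vitro evidence, so send the partner values measured on thawed vials.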